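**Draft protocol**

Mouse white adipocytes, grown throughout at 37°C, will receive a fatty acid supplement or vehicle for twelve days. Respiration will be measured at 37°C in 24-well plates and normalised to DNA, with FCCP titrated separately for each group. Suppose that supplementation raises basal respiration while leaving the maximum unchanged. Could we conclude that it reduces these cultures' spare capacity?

**Comments**

An inadequate FCCP dose is the obvious concern, but your separate titrations address it.

The pattern resembles one that arises when a shared assay takes just one group out of its accustomed conditions. Adipocytes adapted to 31°C can lose their lead in maximal respiration when measured at 37°C, falsely suggesting that adaptation used up reserve. That requires a mismatch between culture and assay temperatures. Both your groups are measured where they have always lived, so your conclusion would hold. Proceed as drafted:

1. Equilibrate both groups for about 90 minutes at 37°C without CO2.
2. Subtract the rotenone/antimycin-resistant rate from the initial and peak rates.
3. Calculate maximal minus basal respiration, and compare groups across independent cultures.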